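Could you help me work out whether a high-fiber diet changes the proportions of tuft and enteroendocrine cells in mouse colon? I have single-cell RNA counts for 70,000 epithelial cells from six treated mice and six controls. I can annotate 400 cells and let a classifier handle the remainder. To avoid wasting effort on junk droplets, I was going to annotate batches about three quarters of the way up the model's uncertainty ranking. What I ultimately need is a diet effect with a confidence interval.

Your diet effect depends on recognizing two rare types, so the choice of training cells comes first. Even slight leakage from abundant colonocytes could swamp their counts.

I would change your selection rule. On doublet-filtered data, labeling around the 75th percentile of uncertainty tends to do worse than random labeling, while taking the most uncertain cells tends to do better. Rare types may sit in the tail you would skip, although that explanation is unproven.

1. Run doublet detection on each capture and remove flagged droplets and poor-quality cells.
2. List the expected types and their markers. Go around the list, taking the remaining cell with the highest mean marker expression for each type, until you have labeled about 20.
3. Fit a random forest to those labels, using about 20 principal components computed across all mice.
4. Calculate H = −Σ p log₂ p from each unlabeled cell's predicted type probabilities. Annotate the ten with the largest H, with diet hidden, then refit. Continue to 400 labels.
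5. Discard suspicious candidates one at a time, without lowering the selection percentile.
6. Watch whether tuft and enteroendocrine cells are being selected. An unrepresented type resembling a labeled one may never look uncertain, so search by markers if either is missing.
7. Classify the remaining cells and check marker expression in both rare types under each diet.
8. Calculate each mouse's proportions from all its retained cells. The 400 training cells alone are deliberately unrepresentative.
9. For each type, report the difference in mean proportion between diets with a Welch 95% interval. Use mice as replicates, or cage means if diet was assigned by cage.

The advantage of this selection rule is not established with heavy doublet contamination or unreliable labels. To gauge it, use an annotated colon dataset and compare held-out balanced accuracy against random selection at 400 labels over about ten splits.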